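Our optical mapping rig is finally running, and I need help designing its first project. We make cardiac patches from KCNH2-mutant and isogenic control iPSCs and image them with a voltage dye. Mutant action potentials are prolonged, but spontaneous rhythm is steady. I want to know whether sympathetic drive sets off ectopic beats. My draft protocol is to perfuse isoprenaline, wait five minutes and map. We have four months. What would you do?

Spend twelve of those weeks giving the patches nerves. KCNH2 variants can make sympathetic neurons overactive, and perfused isoprenaline skips them. It can make mutant tissue more regular even when neuronal activation would disrupt it.

1. For each line, embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen. Feed with Neurobasal-A containing B27, N2 and ascorbate.
2. Supply 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5.
3. Give 100 nM retinoic acid on days 3–10, 10 ng/mL BMP4 on days 3–15, 10 ng/mL FGF2 on days 10–15, 5 ng/mL TGFβ1 on days 10–28 and 2.5 µM DAPT on days 15–28. Check PHOX2B, TH and DBH.
4. Join day-40 organoids to four-week patches of 80% cardiomyocytes and 20% fibroblasts. Keep them in equal parts neural and cardiac media for six weeks. Neuronal genotype is crucial, so build fully mutant tissues, fully control tissues, and control patches with mutant neurons.
5. Titrate calcium to half-maximal contraction and record unpaced beating.
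6. Add 100 nM atropine to block input from cholinergic neurons, then 30 µM nicotine while imaging. Analyze the first 30 seconds, because a five-minute wait could miss everything.
7. Compare interbeat standard deviation with baseline and among groups. Examine the voltage traces for extra beats and afterdepolarizations.
8. Run 1 µM isoprenaline separately, and challenge neuron-free mutant patches with nicotine.
9. Test 1 µM propranolol pretreatment, remembering that nerve-driven irregularity can resist it. Also test 50 µM mexiletine before repeat nicotine, with a mexiletine-free repeat to check desensitization. That dose is above clinical levels and affects both nerve and muscle.

This approach rests on rings and only a couple of variants, so confirm that your control patches accelerate with nicotine and that propranolol reverses it. Allow for about a third not responding, and report them.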